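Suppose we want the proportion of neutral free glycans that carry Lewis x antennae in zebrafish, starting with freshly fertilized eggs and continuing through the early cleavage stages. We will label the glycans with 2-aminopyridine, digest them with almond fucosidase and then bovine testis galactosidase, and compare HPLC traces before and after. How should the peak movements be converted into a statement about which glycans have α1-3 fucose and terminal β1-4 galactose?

Read every digest together with an MS composition, and accept a negative only from conditions validated on a Galβ1-4Gal cap or from an independent structural method.

The reason follows from how a shift is produced. A residue must be present, and the enzyme must be able to remove it. No shift therefore implies no residue only when removal is assured. For ordinary Lewis x it is: fucosidase takes off the fucose, and galactosidase then takes off the galactose. But fertilized egg glycans assigned the cap can resist both steps. This has been seen rather than measured, and later stages remain an open question. Counting shifts alone could thus overlook fucosylated antennae that carry a cap.

The procedure follows from that gap.

1. Find where removal is in doubt. From LC-MS compositions, calculate extra hexoses = total hexoses − core hexoses − number of antennae. With three core hexoses and two antennae, Hex7HexNAc3dHex2 gives two. Flag any positive result as a possible cap, since mass cannot identify the sugar.
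2. Test removal on the doubtful substrate. Use an authentic capped, fucosylated glycan or, lacking one, a flagged peak. An unmoved flagged peak tells you nothing about absence.
3. Digest overnight at 37 °C with each enzyme at its normal dose, such as 4 U of fucosidase and 5 mU of galactosidase, and at ten times that. Include Lewis x and Galβ1-4GlcNAc controls to confirm basic activity.
4. Count the lost residues by MS, because an uncapped antenna can move a peak while its capped partner remains intact.

Will extra enzyme certainly solve this? It will not certainly do so, because too little enzyme is only one possible explanation. Keep the new conditions only if the capped antenna is cut. Otherwise, report confirmed Lewis x and a separate "resistant, unresolved" fraction, and pursue the latter by MS/MS against standards, methylation analysis or NMR.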